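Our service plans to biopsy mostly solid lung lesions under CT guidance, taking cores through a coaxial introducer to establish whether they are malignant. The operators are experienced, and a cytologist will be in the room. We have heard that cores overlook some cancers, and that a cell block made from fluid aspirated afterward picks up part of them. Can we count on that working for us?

Yes. Across your patients it will recover about half of the cancers that cores miss, as you can see by following how a false negative comes about.

A cancer is diagnosed only when recognizable tumor reaches a specimen. Cores fail at this about one time in ten, and a cell block about three times in ten. If every core failure were also a block failure, adding the block would achieve nothing. But the failures overlap only partly, probably because aspiration gathers tumor cells when the cores are meager or beside the tumor.

If malignancy in either specimen counts, a miss requires both to fail:

Combined miss rate = core miss rate × share of those misses that the block also misses ≈ 1/10 × 1/2 = 1/20.

Roughly a third of the recovered cancers have benign-reading cores, so reserving the block for inadequate cores would forfeit part of the gain.

Take the cores, aspirate through the introducer in every stable patient, and fix some aspirate in 10% formalin for a block. Accept either positive, and keep investigating suspicious lesions when both are negative.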